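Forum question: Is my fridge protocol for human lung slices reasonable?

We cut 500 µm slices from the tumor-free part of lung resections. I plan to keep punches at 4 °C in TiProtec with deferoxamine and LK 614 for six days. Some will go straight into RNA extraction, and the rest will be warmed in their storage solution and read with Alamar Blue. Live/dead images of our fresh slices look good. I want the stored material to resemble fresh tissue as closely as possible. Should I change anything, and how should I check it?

Best answer: A cell can keep an intact membrane while losing much of its metabolism, so a storage solution has to be judged by function after rewarming. That distinction becomes decisive when human lung slices spend three to four weeks in the cold and are warmed in the same solution. The two iron chelators can then leave activity severalfold lower, with no warning from live/dead staining.

Your punches come out after six days. Through about two weeks, metabolism is similar with or without chelators, so keep your recipe. Within that window they also appear to hold gene expression closer to fresh tissue, which suits your purpose.

1. Rest the new slices overnight in culture medium, then measure each donor's baseline Alamar Blue signal alongside a tissue-free blank. Set aside fresh tissue for RNA too.
2. Randomize 4 mm punches from the same slice between the RNA and metabolic groups, so that regional differences do not bias either.
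3. Freshly add 100 µM deferoxamine and 20 µM LK 614 to the TiProtec, along with 1% penicillin/streptomycin.
4. Keep the punches in 500 µL at 4 °C, without changing the solution.
5. On day six, harvest the RNA group. Warm the others for three hours at 37 °C in the solution they were stored in.
6. Assay triplicate punches with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12, matching the baseline conditions.
7. For each donor, calculate percent retained activity as 100 × (stored signal − blank) / (baseline signal − blank).

The evidence for the expression benefit is thin and applies to tissue sampled before rewarming. Your RNA group fits that description, but if you later need expression data from warmed punches, check those against fresh tissue separately. For the experiment you describe, go ahead as planned.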